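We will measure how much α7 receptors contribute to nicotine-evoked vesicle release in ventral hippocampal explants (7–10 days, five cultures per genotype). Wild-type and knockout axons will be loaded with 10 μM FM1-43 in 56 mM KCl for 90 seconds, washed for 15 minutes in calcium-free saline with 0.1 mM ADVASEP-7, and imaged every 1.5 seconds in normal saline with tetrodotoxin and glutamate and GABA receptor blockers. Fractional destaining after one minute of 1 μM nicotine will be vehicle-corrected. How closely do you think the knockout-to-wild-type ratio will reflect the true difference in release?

The dye first enters vesicles retrieved during potassium depolarisation. This loading bypasses nicotinic receptors and should label much of the recycling pool in both genotypes. Dividing by starting fluorescence largely cancels differences in pool size, although the result then describes the fraction released rather than the number of vesicles.

During washing, ADVASEP-7 removes surface dye and the absence of calcium limits premature release. Some dye remains in endosomes or other membranes that cannot destain. Equal residual fractions cancel in the ratio, but unequal ones do not. Halving the ratio artificially would require the releasable share to be twice as large in one genotype, which is unlikely in identically washed puncta.

On fusion, dye must leave the membrane and diffuse away. FM1-43 takes seconds to do so, and brief fusion events can leave some behind. This lowers absolute destaining, but seriously distorts the ratio only if fusion mode differs substantially between genotypes, which nothing here suggests. Over a minute, perfusion should clear released dye from exposed axons, while vehicle correction handles bleaching and spontaneous loss.

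Finally, a vesicle that has lost its dye is invisible if reused, so destaining saturates. As a rough illustration, losses of 20% and 40% give a ratio of 0.50, whereas the underlying first-order rates give 0.44. That is a modest understatement of the difference, becoming important only near complete destaining.

The ratio should therefore be a reasonably close measure of relative nicotine-evoked release from the recycling pool, with the knockout lower and the deficit perhaps slightly understated. Tetrodotoxin and the receptor blockers make a network explanation unlikely. The experiment can proceed as planned, ideally ending with high-potassium destaining to define each punctum's releasable signal, and using initial rates if wild-type loss exceeds about half of it.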